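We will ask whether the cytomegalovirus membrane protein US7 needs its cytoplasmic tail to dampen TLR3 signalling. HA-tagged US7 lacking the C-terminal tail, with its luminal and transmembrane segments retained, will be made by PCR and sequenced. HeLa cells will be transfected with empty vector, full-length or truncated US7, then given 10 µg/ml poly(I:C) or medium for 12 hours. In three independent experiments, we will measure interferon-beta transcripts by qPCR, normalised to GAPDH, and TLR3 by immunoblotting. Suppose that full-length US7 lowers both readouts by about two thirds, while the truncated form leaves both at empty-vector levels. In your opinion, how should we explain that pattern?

My first thought is that deleting the tail could damage the whole protein. However, the luminal domain folds in the ER, across the membrane from the tail, and both it and its anchor are retained. Removing a few tens of residues at most from roughly 225 seems unlikely to unfold it. Could the mutant simply be scarcer? If activity scaled with abundance, halving it would still leave about 33% suppression, against 67% for full-length US7. Looking like empty vector would take roughly a five- to tenfold loss, and more if overexpression saturates the effect. That is possible but unlikely, and probing the same lysates for HA would reveal it.

I also wonder whether untransfected cells limit the readout. A two-thirds fall needs roughly two thirds of the responding cells to be affected, which is attainable in HeLa. The full-length result shows that delivery and the 12-hour window are adequate.

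I would therefore conclude that US7 needs its cytoplasmic tail to lower TLR3 protein and dampen interferon-beta induction, with its luminal and transmembrane segments being insufficient. Receptor loss most simply explains the weaker signalling. The tail probably recruits degradation machinery or positions US7 for that job, although these readouts do not identify the step.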